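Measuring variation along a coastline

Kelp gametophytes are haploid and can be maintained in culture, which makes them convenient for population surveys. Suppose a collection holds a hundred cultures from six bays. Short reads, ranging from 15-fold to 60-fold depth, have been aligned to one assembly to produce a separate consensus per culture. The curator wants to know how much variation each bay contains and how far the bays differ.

The essential decision is which cultures to include. Apparent divergence from the assembly generally rises with depth before approaching a plateau, and the start of that plateau sets the minimum acceptable depth. Distances among qualifying cultures are calculated as differences per mutually called site, then averaged within bays (π) or between bays (Dxy). Shallower cultures serve only in comparisons at matching depth.

Gaps should be tolerated. Insisting on sites shared by almost every culture may weaken the depth trend, but it does so by sacrificing variable sequence and pulling every culture toward the reference.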